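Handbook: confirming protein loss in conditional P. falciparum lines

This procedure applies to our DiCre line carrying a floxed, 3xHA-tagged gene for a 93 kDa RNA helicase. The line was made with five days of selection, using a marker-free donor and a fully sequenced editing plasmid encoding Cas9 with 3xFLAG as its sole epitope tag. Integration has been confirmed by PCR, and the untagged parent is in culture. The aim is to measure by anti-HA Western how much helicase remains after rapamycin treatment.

A target of this size needs extra controls when Cas9 itself carries HA, as it does in many pDC2-type plasmids. That Cas9 can persist and give bands near 168 and 95 kDa, which a parental lane cannot reveal. Our Cas9 carries only FLAG, so anti-HA will detect neither the intact enzyme nor its fragments. The ordinary comparison with the parent is sufficient.

1. Synchronise the edited line and the parent. Protein abundance changes through the cycle, so a difference in stage could be mistaken for depletion.
2. Split the edited culture at ring stage, treating one half with rapamycin and the other with an equal volume of DMSO. The DMSO half provides the reference level of helicase.
3. Take DNA from both halves and check excision by PCR. Parasites that retain the gene can continue to make protein.
4. Harvest all cultures at a matched stage when the helicase is normally expressed. Check smears first, because losing the gene may delay development.
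5. Release parasites with saponin, wash them cold with protease inhibitors, and load equal numbers. Washing removes most haemoglobin, and the inhibitors limit degradation.
6. Run parent, DMSO and rapamycin samples together, then probe with anti-HA and an antibody to a loading control. The parent reveals any native proteins that cross-react with the antibody.
7. Image the full membrane without saturating the bands. Saturation hides real differences in abundance.
8. Identify the helicase as the band near 93 kDa that appears in the DMSO lane and is missing from the parent. It is the only HA-tagged protein in this line.
9. Subtract local background, normalise to the loading control, and divide the rapamycin value by the DMSO value. This gives the fraction remaining.

Treat residual signal at that position as helicase. If it is substantial, review excision efficiency and sample later, since existing protein takes time to turn over.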